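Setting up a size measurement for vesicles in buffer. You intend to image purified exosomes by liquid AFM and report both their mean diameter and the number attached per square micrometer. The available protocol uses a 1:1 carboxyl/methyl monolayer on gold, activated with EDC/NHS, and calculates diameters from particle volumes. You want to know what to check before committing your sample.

The detail to notice is the mixed monolayer under a membrane-bound particle. At least some exosomes are scarcer and lower on it than on poly-L-lysine/glutaraldehyde mica. Calculating from volume still leaves their diameter about half the mica value, and a worse match to electron microscopy.

To prepare the mica, cleave it and apply 100–200 µL of 0.01% poly-L-lysine, 100–200 µL of 0.2% glutaraldehyde and 15 µL of exosomes in turn. Allow 30 minutes each, rinsing with PBS at pH 7.2. Commit your sample to this surface and image it under PBS.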